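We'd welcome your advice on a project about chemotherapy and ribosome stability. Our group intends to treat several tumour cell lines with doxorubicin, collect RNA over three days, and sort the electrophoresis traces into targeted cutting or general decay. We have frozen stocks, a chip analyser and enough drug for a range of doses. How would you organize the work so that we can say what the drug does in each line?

Your traces will arise as full-length rRNA breaks into shorter pieces, with recurring lengths making peaks and assorted lengths making a smear. More than the drug can shape that mixture. In A2780, doxorubicin alone gives diffuse fragments, but with Mycoplasma present it gives a handful of sharp bands, by an unknown route. Sorting by appearance could thus credit the drug with an effect of infection. This isn't established in other lines, but test them all, as it costs little.

1. Start with 1–10 µM for 24–72 hours, extracting untreated cells in parallel.
2. Reserve material from each harvested culture for Mycoplasma PCR, and run it with positive and negative controls before classifying anything. This step matters most.
3. Retain smears that deepen with exposure while controls stay intact. If the ladder also smears, correct the run and repeat it.
4. Classify the lines that test negative, following up sharp, treatment-dependent bands as possible targeted cutting. For each positive line, obtain never-infected cells or cure it with antibiotics and confirm a negative retest, then rerun the series and classify the new traces.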